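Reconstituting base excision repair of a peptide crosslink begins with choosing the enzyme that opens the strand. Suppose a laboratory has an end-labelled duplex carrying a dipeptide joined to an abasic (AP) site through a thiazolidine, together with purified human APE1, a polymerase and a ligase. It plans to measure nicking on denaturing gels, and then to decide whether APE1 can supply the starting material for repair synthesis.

The amount of nicked adduct on such a gel depends chiefly on magnesium. At 10 mM MgCl2 and pH 7.5, even micromolar APE1 barely cuts this lesion, although ordinary AP sites are cut readily. At 0.1 mM MgCl2 and pH 6.8, about 20 nM enzyme slowly cuts directly 5′ to it. The higher pH merely reduces incision, whereas high magnesium suppresses it at either pH.

Run both buffers at 30°C, allowing for magnesium bound by stray EDTA. In low magnesium, titrate APE1 to its plateau, about 10–20 nM for 6 nM duplex, then sample from 5 to 40 minutes. Quantify the remaining adduct, since contaminating AP DNA yields the same 5′-labelled product. Include AP, lesion-free, enzyme-free and APE1 plus 10 mM EDTA controls. Repeat with a 3′ label, looking for a peptide-bearing fragment that runs behind the AP product.

If incision also proceeds at physiological magnesium, this step may be relevant to cells. For the reconstitution, adopt APE1 once the peptide-bearing fragment appears, and perform the nicking as a separate low-magnesium step.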